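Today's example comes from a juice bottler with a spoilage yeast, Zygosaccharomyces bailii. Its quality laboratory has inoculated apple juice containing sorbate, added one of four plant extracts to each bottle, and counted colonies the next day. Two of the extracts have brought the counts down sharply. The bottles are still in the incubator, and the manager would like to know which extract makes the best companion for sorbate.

A falling viable count does not tell you what the survivors will do next. They may keep dying, or they may begin dividing with the inhibitors still present. Both futures can give you the same plate on day one, so choosing now could reward an extract that merely postpones spoilage.

Keep those bottles and sample them at 48 and 72 h, including any that gave no colonies. Wash the cells and use agar without preservative. Spread 100 µl undiluted, plus enough dilutions to count a population that has bounced back.

Now rank the extracts by starting log₁₀ count minus final log₁₀ count. Also subtract each bottle's lowest log₁₀ count from its final one. If that rise exceeds the scatter among replicates, you are seeing recovery.

I am borrowing the three-day window from fluconazole combinations in Candida albicans, where the evidence is itself slim. A yeast in acidic juice may take much longer to return. Check by continuing the counts across the intended storage period, and let the late ranking decide.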